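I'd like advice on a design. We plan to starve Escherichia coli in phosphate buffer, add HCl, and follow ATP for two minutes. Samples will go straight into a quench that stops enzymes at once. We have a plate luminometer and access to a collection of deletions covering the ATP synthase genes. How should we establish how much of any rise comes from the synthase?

ATP turnover during sampling is the usual concern, and your quench deals with it.

The harder part is letting a mutant represent a cell that lacks exactly one activity. Cellular jobs lean on common machinery, so several may fail together, and the intended one takes all the blame. Stripping the aromatic residues from the protein TDP43's disordered segments stops droplet formation and harms RNA splicing, although a narrower change stops droplets and largely spares splicing.

Your tempting blank is an F1 deletion. If it also loses substrate-level ATP production when starved, a flat trace could make you overrate the synthase. In Zymomonas, that mutant responds poorly to glucose, while an FO deletion responds normally and retains some acid response. Neither observation is explained, so for E. coli this is a suspicion to test.

Take wild type and both deletions, and divide each starved batch among acid, mock and glucose pulses, starting with 5 mM glucose. Calculate mock-corrected ATP rises per biomass. Subtract a mutant's acid response only if its glucose response is normal, and treat that estimate as provisional. If neither qualifies, leave the synthase's share unquantified.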